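A rescue can restore a response while reversing a redox signal

The yeast NADH dehydrogenase NDI1 restores oxygen sensing in mouse carotid body glomus cells lacking mitochondrial complex I, but reverses their reactive oxygen species (ROS) response in the matrix. In normal glomus cells, acute hypoxia raises the ROS signal in the intermembrane space and lowers it in the matrix. With NDI1, it rises in both. If you record only the usual intermembrane signal, the rescue looks faithful and you miss the reversal. Watch for this whenever you use a replacement enzyme and take restored function to mean restored redox signaling, or assume that NDI1 lowers ROS.

Cells that merely lack complex I still show the normal matrix fall. NDI1 expression causes the reversal, whether or not complex I is present. Wild type with NDI1 is therefore not a neutral control.

A possible explanation is that reduced ubiquinone accumulates during hypoxia and slows or reverses NDI1, which faces the matrix and would release ROS there. Alternatively, NDI1 could drive other enzymes to produce them.

To assess an NDI1 rescue, measure the matrix response directly. A workable method uses the redox probe roGFP, targeted to the matrix, in cells without a coexpressed GFP reporter. Follow the 400/484 nm excitation ratio, which rises with oxidation, and finish with 0.1 mM hydrogen peroxide to confirm that the probe responds.

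Record before, during and after hypoxia in cells with and without the enzyme, including a wild-type reference. Compare the direction of change, and if the matrix response departs from wild type, record the intermembrane space too.

The reversal is established for acute hypoxia in this cell type, with NDI1 expressed from embryonic life. With other cells, other enzymes, chronic hypoxia or expression begun in adulthood, run the same comparison before assuming either direction. For another enzyme, record both compartments, since the side it faces is not an established guide to where the signal changes.

If the probe works and the matrix response matches wild type, keep your usual readout for those conditions. If function returns but the matrix response differs, report a functional rescue with altered matrix redox signaling.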